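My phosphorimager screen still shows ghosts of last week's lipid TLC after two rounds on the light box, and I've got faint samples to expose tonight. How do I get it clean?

A ghost that survives two erasures makes me suspect radioactive silica on the screen or cassette, which keeps rewriting the image. Survey both with a thin-window Geiger counter, though it can miss weak 14C and won't see tritium. Wipe the screen gently with a lint-free cloth and the maker's recommended cleaner, clean the cassette, and treat the wipes as radioactive waste. Dry fully and erase again. Don't wet an uncoated tritium screen.

The other possibility is a heavy exposure that hasn't fully erased, especially if the bulbs are tired. Give it 30 to 60 minutes on a different bright white light box, with the phosphor facing the light.

To tell which you have, scan straight after erasing, then erase again, leave the screen in its empty cassette for an hour or two, and rescan at tonight's settings. A ghost that grows in the dark suggests contamination, while one that is there immediately and weakens with each erasure is residual image.

For faint samples, I'd borrow a screen and cassette unless that second scan is blank, since even slight contamination adds up overnight. Failing that, put your lanes on a clear area. Erase just before exposing, dry the plate until all solvent smell has gone, and for 32P, cover it in plastic wrap.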